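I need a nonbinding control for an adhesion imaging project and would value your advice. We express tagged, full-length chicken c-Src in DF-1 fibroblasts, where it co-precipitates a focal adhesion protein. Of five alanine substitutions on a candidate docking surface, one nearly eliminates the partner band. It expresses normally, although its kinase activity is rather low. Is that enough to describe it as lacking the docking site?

Not yet, because your mutant may simply be switched off. Phosphorylation of Y527 holds chicken Src closed. A substitution that raised it could reduce both binding and activity while leaving the docking surface usable. I can't say how often mutations act this way, as the evidence is thin, but you can check.

Verify the tail numbering and make Y527F, the usual unphosphorylatable replacement for this tyrosine. Combine it with each substitution. With wild type and your five singles, that makes twelve constructs to run side by side.

Probe the precipitates for Src, partner and phospho-Y527, using Y527F to confirm antibody specificity. Normalise both other signals to recovered Src. Measure singles against wild type and doubles against Y527F alone, since open Src may bind better anyway.

If your mutant is more heavily phosphorylated and Y527F restores binding, its defect is probably regulatory and it is a poor control. Partial restoration leaves a contact role possible. Prefer a mutant that fails on both backgrounds, folds properly and retains another partner. Assess signalling separately, because kinase activity cannot stand in for binding.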